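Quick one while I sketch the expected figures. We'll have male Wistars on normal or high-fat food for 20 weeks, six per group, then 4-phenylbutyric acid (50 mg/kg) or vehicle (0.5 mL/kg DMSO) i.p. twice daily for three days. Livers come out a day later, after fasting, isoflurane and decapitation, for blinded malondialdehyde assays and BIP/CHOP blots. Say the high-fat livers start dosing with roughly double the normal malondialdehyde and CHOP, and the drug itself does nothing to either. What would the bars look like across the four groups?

Twenty weeks of high-fat feeding sets up a sustained fatty liver, and the lipid peroxidation and ER stress that go with it won't fade over four more days on the same food. If the drug does nothing, the starting difference should carry through to collection.

I did pause over the DMSO, since it scavenges radicals and can stress the liver at high doses. Your 0.5 mL/kg is about 0.55 g/kg per injection, roughly a tenth or less of the acutely lethal range in rats and a modest vehicle dose. To change the picture, six of those would have to largely erase a months-old difference that the diet is still driving, and keep it erased a day after the last injection, when much of the solvent has cleared. That's unlikely. And since it's the vehicle, drug and control animals get it alike, so any small shift would move both bars together and wouldn't look like a drug effect. Fasting and isoflurane are also common to all four groups.

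I'd sketch two low bars and two high bars for each marker. With normal diet plus vehicle set to 1, malondialdehyde and CHOP should both be about 1 for normal diet plus drug, about 2 for high-fat plus vehicle, and about 2 for high-fat plus drug. With six rats per group, expect some wobble within each pair, probably more on the blots. BIP will probably be raised in both high-fat groups too, though your assumptions don't fix its size. For malondialdehyde and CHOP, the figure shows a roughly twofold diet effect, with no drug effect on either diet.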